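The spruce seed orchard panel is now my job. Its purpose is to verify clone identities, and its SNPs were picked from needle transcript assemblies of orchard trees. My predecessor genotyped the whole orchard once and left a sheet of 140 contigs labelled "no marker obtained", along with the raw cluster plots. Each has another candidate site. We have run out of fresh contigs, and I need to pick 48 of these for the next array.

Taking the 48 best design scores would mix two groups with quite different prospects. I need to reopen the plots and separate failed assays from clean monomorphic calls, setting aside apparent paralogues. Failures go first, with oligos moved elsewhere, because their trouble is usually local. Monomorphic contigs go last, because the reads behind one false prediction may support others. I expect roughly half again as many markers per slot from the failures. That is only a provisional figure for spruce, so I will check yields by group after the run.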